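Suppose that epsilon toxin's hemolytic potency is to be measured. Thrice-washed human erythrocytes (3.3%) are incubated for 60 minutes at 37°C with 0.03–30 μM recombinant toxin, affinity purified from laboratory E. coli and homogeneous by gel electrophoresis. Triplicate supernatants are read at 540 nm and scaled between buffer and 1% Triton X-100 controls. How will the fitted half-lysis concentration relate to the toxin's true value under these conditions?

Let's start with what else comes in the protein tube. Could an E. coli contaminant be doing the lysing? At micromolar doses, an impurity too faint for the gel could reach nanomolar levels, so it would matter if it were a potent hemolysin. But ordinary laboratory strains lack alpha-hemolysin and keep their latent cytolysin essentially silent, and either would also have to survive affinity purification. Endotoxin is poorly lytic to washed cells without complement. Human erythrocytes, meanwhile, carry the toxin's receptor, MAL, so we have good reason to attribute lysis to the toxin.

Next we have the plastic and the cells, both of which can remove protein from solution. Our lowest dose is roughly 1 microgram per milliliter, where adsorption could take a noticeable share, but that share shrinks quickly up the series. The cells number roughly 400 million per milliliter, so even ten thousand binding sites each would hold only about 7 nanomolar. Neither should much shift a midpoint well inside our range.

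Finally, does Triton change the signal as well as releasing it? At 1% it lyses the cells completely and leaves hemoglobin's absorbance at 540 nm largely intact. A scaling error of a few percent would barely move the midpoint, provided we read within the instrument's linear range. Washing has removed plasma, and the buffer control accounts for handling damage.

We should therefore expect the fitted half-lysis concentration to match the true value for these cells, at this density, time and temperature, within ordinary assay error, provided the curve brackets the midpoint.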